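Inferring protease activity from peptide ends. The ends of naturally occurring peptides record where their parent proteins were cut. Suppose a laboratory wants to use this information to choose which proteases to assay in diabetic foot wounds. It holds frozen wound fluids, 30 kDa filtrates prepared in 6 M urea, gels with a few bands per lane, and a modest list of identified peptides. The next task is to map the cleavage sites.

A cleavage map can contain only the peptides that were recovered. Wound fluid filtered in urea alone gives up too few, and each missing peptide removes evidence of a cut. An active protease could therefore be overlooked. Reanalysing the old filtrates cannot restore that evidence, so the work begins with re-extraction.

1. Dispense three 100 µL aliquots of one original fluid. Smaller inputs tend to give fewer identifications.
2. Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to each. One mixture should also contain RapiGest at 0.05% final, and another trifluoroacetic acid at 0.1%. Including an additive before filtration is the decisive change.
3. Incubate at room temperature for 30 minutes.
4. Centrifuge through buffer-rinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes. Pass through another 100 µL of the corresponding buffer and pool.
5. Separate about 22 µL on a 10–20% Tricine gel next to 1 µL of unfiltered fluid, and stain with silver. Enrichment by either additive identifies extraction as a bottleneck.
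6. Treat 80 µL of filtrate with 5 µL of 10% formic acid, clean it on StageTips, and acquire LC-MS/MS data. Omit digestion, which would introduce artificial ends.
7. Search without enzyme specificity at a 1% false discovery rate, permitting deamidation and methionine oxidation.
8. Select the buffer with the most unique peptides and apply it to every specimen. Similar protein totals can disguise very different coverage of cleavage sites.
9. Map the new peptides onto their parent proteins and tally the residues flanking each cut.

Replicate both preparations and injections before treating a site as missing, since duplicates may share only somewhat more than half their identifications. The recipe has limited validation, covers peptides of roughly 700 to 6,400 Da, and has unknown absolute recovery. The resulting map therefore nominates proteases for direct assay.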